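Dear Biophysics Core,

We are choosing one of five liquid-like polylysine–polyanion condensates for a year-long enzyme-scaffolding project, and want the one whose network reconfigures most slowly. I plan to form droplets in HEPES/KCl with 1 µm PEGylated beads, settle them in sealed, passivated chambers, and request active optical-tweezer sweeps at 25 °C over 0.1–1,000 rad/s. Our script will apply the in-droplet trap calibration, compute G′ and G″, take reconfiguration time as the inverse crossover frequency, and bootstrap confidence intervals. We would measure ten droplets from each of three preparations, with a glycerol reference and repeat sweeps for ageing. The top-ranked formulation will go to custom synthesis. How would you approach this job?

Sealed chambers, in-droplet calibration and ageing checks should give trustworthy moduli. The question is whether their crossing measures network reconfiguration. The inverse crossover equals the relaxation time for a single Maxwell mode, but a condensate can relax through both fast chain motion and slower network rearrangement.

A fast mode adds to G″ at frequencies where the slow network is already elastic, pushing the crossing upward. Adding two Maxwell modes of equal viscosity, with times of 10 and 200 ms, gives one clean crossing corresponding to about 11 ms. That sample would rank below a single-mode sample at 50 ms despite reconfiguring four times more slowly. The balance of modes may differ among the five formulations, and bootstrapping cannot expose this bias.

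The sweeps should go ahead with a changed analysis. Fit G′ and G″ jointly to two Maxwell modes, or one where that suffices, and rank by the bootstrapped slow time. Before ordering synthesis, confirm that its inverse lies within the measured frequency range.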